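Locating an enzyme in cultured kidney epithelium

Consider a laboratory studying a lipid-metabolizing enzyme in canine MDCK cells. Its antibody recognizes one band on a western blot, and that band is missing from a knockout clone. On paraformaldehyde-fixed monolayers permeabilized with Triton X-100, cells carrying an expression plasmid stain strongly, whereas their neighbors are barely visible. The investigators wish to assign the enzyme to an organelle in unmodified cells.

A protein that blots well but will not stain is a candidate for denaturing antigen retrieval. Its epitope may be concealed in fixed cells, so that only excess protein is detectable. Gentler detergents are unlikely to help.

The model case is APT1. Routine staining can miss the endogenous enzyme altogether, while retrieval shows it chiefly in mitochondria. Its familiar Golgi and plasma membrane distribution appears to result from fluorescent protein tagging, so fusion images are a poor standard for tuning a protocol.

The essential change is to substitute steps 3 and 4 for permeabilization.

1. Fix cells on glass coverslips with 3% paraformaldehyde for 20 minutes at 37°C.
2. Wash three times with PBS, quench for 10 minutes with 50 mM ammonium chloride, and wash three times again.
3. Immerse for 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0. Room temperature is a reasonable choice.
4. Heat at 95°C for 5 minutes with the coverslips fully immersed.
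5. Allow to cool, and remove the SDS with at least three PBS washes.
6. Block overnight with 0.5% BSA in PBS, preferably at 4°C.
7. Incubate with primary and then secondary antibody, each for 30 minutes at room temperature and each followed by three washes.

Success differs among laboratories, and a new protein or species may need other conditions. Process parental and knockout cells with both retrieval and 5 minutes of 0.1% Triton, and adopt the treatment whose staining is lost in the knockout. Confirm that the monolayer, organelle shapes and marker staining survive.

Finally, test the assignment by fractionation, remembering that equal protein loading reports enrichment and cannot by itself give an organelle's share of the total. Because hot SDS may remove soluble protein, a dark cytosol does not rule out a cytosolic pool.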